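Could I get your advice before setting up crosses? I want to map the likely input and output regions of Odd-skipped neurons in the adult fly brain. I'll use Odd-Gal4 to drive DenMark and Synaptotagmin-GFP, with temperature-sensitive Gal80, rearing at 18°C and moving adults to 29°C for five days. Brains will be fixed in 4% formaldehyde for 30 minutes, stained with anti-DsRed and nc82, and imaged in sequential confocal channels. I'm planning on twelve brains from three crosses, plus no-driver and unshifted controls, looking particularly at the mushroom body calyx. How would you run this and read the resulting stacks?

The reading depends on DenMark staying somatodendritic, so I'd first consider whether it could spill into axons. That is mainly a risk with heavy, prolonged expression. Gal80 keeps it off through development, and five days of adult induction limits the load. You also have Synaptotagmin-GFP in the same cells, so a terminal with a little stray DenMark would still stand out by its bright green boutons. For mapping likely inputs and outputs by relative enrichment, that is good enough.

I'd keep the crosses at 18°C, shift adults of matched age, and process the controls alongside them. Native GFP should survive your 30-minute fixation if you protect it from light. Use a red secondary for anti-DsRed and a far-red one for nc82, and hold the settings constant and below saturation. No-driver brains will show background and reporter leak, while unshifted brains will show how well Gal80 represses.

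Outline the calyx using nc82, then work through individual optical sections, since projections can superimpose separate branches. Compare each marker's distribution across regions, treating each brain as one observation and checking that the three crosses agree.

Go ahead as planned. Call reproducibly DenMark-rich arbors with little Synaptotagmin-GFP likely inputs, regions rich in Synaptotagmin-GFP puncta likely outputs, and regions with both strong signals mixed. If the calyx branches fall into the first class, the Odd neurons most likely receive input there.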